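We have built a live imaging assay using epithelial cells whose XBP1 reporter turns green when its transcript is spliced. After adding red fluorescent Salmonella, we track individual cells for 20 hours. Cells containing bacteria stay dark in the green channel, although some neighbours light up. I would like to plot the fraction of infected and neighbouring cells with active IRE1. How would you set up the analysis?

Label that plot "reporter splicing." Fluorescence requires ligation by RTCB, which infected cells may lose, so dark cells could contain IRE1 that is signalling to JNK.

Score the kinase separately. Sort infected cells, neighbours and mock cells at roughly 1, 4, 8 and 20 hours, then lyse with phosphatase inhibitors. Immunoblot RTCB alongside phosphorylated and total IRE1 (Ser724) and JNK, including IRE1 knockdown controls. Divide each population's phospho/total IRE1 by the corresponding mock value. A repeatable rise indicates activation even without fluorescence. Not every lab sees this split, so check it in your reporter line.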